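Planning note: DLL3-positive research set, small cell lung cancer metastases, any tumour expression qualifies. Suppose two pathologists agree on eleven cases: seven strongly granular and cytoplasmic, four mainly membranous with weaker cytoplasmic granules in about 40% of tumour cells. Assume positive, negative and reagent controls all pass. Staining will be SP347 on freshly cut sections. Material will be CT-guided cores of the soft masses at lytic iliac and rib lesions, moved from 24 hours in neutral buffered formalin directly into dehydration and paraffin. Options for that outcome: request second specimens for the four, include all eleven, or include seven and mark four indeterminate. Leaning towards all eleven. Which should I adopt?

These cores come from lesions in bone, while the control tissue probably does not, so I should look at what happens to them that would not happen to a control. The obvious candidate is decalcification. Acid can damage epitopes and weaken staining in a specimen while separately processed controls pass, which would make the four weaker cases hard to interpret.

But are these cores ever decalcified? They sample the soft masses and go from formalin directly into dehydration and paraffin, so there is no such exposure. Twenty-four hours in neutral buffered formalin is ordinary fixation for a needle core, and cutting sections fresh removes the concern about antigen fading on stored slides. In any case, antigen loss would tend to hide positive cases, and all eleven show staining.

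Could something at these sites create a false signal instead? Marrow cells can carry endogenous peroxidase, and haemorrhage can leave granular pigment. Both should also appear in the reagent controls, which pass, and neither readily explains membranous staining of tumour cells. Crush and edge artefacts are familiar in small cell biopsies, but two pathologists agreeing on a localised pattern in about 40% of tumour cells gives little reason to suspect them.

Does the difference between the seven and the four matter, then? DLL3 is a transmembrane protein that also resides in the Golgi and cytoplasmic vesicles, and both membranous and granular cytoplasmic staining are recognised patterns with SP347. A different balance between them is compatible with real expression. Intensity and extent would matter if the set required high expression, but any tumour expression qualifies, and 40% is nowhere near that boundary.

Second specimens would cost time, and possibly another procedure for four patients, without settling any open question. Even a negative second core could reflect heterogeneity and would not cancel the expression seen in the first. Calling the four indeterminate would quietly impose a stricter criterion than the stated one and tilt the set towards strong cytoplasmic expressers.

If the staining comes out as described, include all eleven.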